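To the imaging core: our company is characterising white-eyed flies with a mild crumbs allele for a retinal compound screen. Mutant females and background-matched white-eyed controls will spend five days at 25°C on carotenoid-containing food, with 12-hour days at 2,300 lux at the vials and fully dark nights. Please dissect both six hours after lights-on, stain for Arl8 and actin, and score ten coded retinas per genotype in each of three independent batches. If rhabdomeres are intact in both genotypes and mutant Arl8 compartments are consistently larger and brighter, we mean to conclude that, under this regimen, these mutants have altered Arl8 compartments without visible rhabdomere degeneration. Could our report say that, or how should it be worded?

It helps to ask what each part of this experiment does besides its intended job. White eyes make imaging easier, but they also remove screening pigment, and the white mutation affects pigment granules, which are relatives of lysosomes. For such flies, 2,300 lux may be a real stress even with dark nights. That would matter if you claimed a defect in unstressed or otherwise normal eyes. Your controls share the background and lighting, however, and your claim is limited to this regimen.

The food supplies carotenoids for making rhodopsin, and light sends some rhodopsin into the lysosomal pathway that Arl8 marks. Diet and light could therefore help produce the difference, but that would explain the result without making it false. Light also sets the daily rhythm of membrane turnover, which you have covered by dissecting both genotypes at the same hour.

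Next come the stains. Arl8 staining reports where the protein accumulates, and a brighter spot can look larger even when the organelle has not grown. Either change counts as an altered Arl8 compartment, and you are making no claim about lysosomal function. Actin staining shows rhabdomere shape but can miss fine damage to microvilli, which is why your word "visible" is right. Crumbs also influences how rhabdomeres develop, but an unusual shape alone would not amount to degeneration.

Finally, an odd vial, an uneven staining run or a hopeful scorer could each create a difference. Coded retinas and agreement across three independent batches make those explanations unlikely.

Yes, if the results come out as described, I am confident your conclusion is sound with the design unchanged. You could write: "After five days at 25°C on carotenoid-containing food under a 12-hour light (2,300 lux), 12-hour dark cycle, white-eyed crumbs mutant females had larger, brighter Arl8-positive compartments than matched controls six hours after lights-on, without rhabdomere degeneration visible by actin staining."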